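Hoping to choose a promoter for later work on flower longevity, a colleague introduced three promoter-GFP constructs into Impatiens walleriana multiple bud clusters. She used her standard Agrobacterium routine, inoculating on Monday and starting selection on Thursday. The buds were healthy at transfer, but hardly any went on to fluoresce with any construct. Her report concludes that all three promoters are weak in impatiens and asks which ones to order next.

These promoters cannot be judged yet, because three days of co-culture transforms very few impatiens clusters. She should repeat with six days at 24°C in darkness. To prevent overgrowth during the longer wait, she should lay ten drained clusters in each 100 mm dish on filter paper with only about 40 µL of inoculation medium and no agar. The timing rests on limited evidence, so she should include a known active GFP construct to check it in her cultivar. Once that control expresses well, she can compare promoters.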